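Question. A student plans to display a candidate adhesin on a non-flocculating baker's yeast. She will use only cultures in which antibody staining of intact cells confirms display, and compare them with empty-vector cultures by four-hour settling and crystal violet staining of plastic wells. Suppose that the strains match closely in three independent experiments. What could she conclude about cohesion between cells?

Model answer. The usual objection, that the protein never reached the surface, is met by the antibody staining.

More serious is that both assays detect a consequence that the activity need not have. Such measurements score a candidate as inactive whenever that consequence fails to follow. In plant roots, for example, a fluorescent sensor can stay away from membranes despite a large rise in the lipid it recognises, possibly because native proteins outcompete it.

Here, settling faster than the control depends on free cells meeting and building flocs, and staining depends on their clinging to plastic. A protein effective only during close contact could fail both, so the error would favour "no effect". She can conclude only that it did not promote aggregation in suspension or biofilm formation under these conditions.

Some bacterial proteins that are negative in both assays nevertheless slow the break-up of a pellet. Whether this yeast behaves similarly needs testing before cohesion is ruled out. She should centrifuge equal quantities of cells, leave the pellets intact under their supernatant, and roll the tubes at 33 rpm. She should read OD600 from the top over two hours, adapting the spin and timing so that the control disperses across several readings. A smaller area under the curve would suggest cohesion, provided that total OD matches after full resuspension. A negative requires the confidence interval for the difference to fall within a margin chosen beforehand.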